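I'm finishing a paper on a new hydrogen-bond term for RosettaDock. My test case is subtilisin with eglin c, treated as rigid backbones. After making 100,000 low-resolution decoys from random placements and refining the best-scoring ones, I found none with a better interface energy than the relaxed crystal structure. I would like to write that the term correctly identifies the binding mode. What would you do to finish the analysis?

Random-start decoys stay near where they began, so even 100,000 can miss a wrong funnel deeper than your native. Further polishing cannot rule that out.

Generate fresh competitors with four independent, low-resolution replica-exchange simulations, using three temperatures from mostly bound to mostly unbound. Discard the hottest level and interchain scores above +10, then refine everything else exactly like your reference. Claim provisional success only if replicas repeatedly rebind, simulations populate matching funnels, and the native stays clearly lowest. A clearly deeper alternative refutes your claim; other outcomes leave it unresolved.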